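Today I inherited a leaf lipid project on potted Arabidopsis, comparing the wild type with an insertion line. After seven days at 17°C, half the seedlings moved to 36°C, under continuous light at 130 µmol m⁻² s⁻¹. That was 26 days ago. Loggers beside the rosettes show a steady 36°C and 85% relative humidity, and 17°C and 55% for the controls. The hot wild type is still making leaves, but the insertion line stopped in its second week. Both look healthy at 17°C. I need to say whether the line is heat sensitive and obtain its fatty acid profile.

I can read the stalled growth as heat sensitivity and harvest on schedule. I would distrust that reading if the pots had spent weeks above about 32°C at ordinary humidity, near 60%. Even watered wild type can fail then, probably through water stress, and the remedy is to hold at least 80%. These plants had 85% throughout, and the wild type kept growing, so there is nothing to correct.

1. I will record the vapor pressure deficits, using VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Both chambers come to about 0.9 kPa, so the controls are already matched.
2. I will leave the settings alone until harvest. The cool establishment week and the lighting were both suitable.
3. I will photograph the plants and count leaves, comparing each genotype with its own cool control to separate heat sensitivity from generally slow growth.
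4. I will collect expanded rosette leaves tomorrow, keeping individual plants separate. Day 27 is within the usual window of 25–30 days, well beyond the week or more that major changes in 18-carbon fatty acids need. I will avoid dead tissue.
5. I will prepare fatty acid methyl esters, measure them by gas chromatography, and calculate the double bond index as Σ(mol% × number of double bonds)/100.
6. I will check the wild type first. In the heat, I expect 18:3 to fall from about half of the total to a fifth, 16:3 almost to disappear, and 18:2 and 16:0 to rise. The index should drop from roughly 2.4 to 1.5.

My report will describe the line as heat sensitive at 36°C and 85% humidity, noting that any lipid difference could be either a cause or a consequence of stalling. Seed must come from the controls, since plants at 36°C will be sterile.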